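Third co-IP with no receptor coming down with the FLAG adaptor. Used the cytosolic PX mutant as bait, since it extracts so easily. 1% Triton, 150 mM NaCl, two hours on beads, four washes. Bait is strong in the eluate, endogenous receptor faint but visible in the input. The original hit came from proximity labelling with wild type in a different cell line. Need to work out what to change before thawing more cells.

The bait is my likeliest problem. The PX mutant doesn't reach the membrane, so it probably never meets the receptor, and the original hit came from wild type. Some PX domains also associate with proteins through residues assigned to the lipid pocket, so the mutation may have removed the interaction itself. For the next attempt, in order of priority:

1. Switch to wild type, with the mutant and empty vector as controls. Check the pellet to confirm that bait and receptor both extract.
2. Preserve a weak interaction. Crosslink half the cells with 1 mM DSP in PBS for 30 minutes at room temperature, then quench with 20 mM Tris for 15 minutes. Lyse the other half in 0.5% DDM. Bind for one hour and do three quick washes.
3. Use three to five times more lysate, since a few percent of a faint input would be invisible. Elute with FLAG peptide, reduce to cleave the DSP, and avoid boiling if the receptor is multipass.
4. Use the original cell line if available, matching any ligand stimulation.

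If the receptor appears only with DSP, the complex is probably transient or detergent sensitive. If it's still absent, I'll repeat the proximity labelling in my current line, comparing wild type and mutant and blotting for receptor. Labelling only shows that they are neighbours, so I'd follow a positive with a pulldown using the receptor's cytoplasmic tail. If only wild type works, I'll test single PX substitutions for both lipid binding and receptor association before calling the interaction lipid dependent.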